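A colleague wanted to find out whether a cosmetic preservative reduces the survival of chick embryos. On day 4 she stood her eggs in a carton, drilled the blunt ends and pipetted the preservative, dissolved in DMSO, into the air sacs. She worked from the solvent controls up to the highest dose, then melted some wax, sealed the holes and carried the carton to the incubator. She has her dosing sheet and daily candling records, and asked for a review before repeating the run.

The main change is to seal each egg and lay it on its side within seconds of dosing, before touching another. At this age the embryo floats at the top of the yolk, so in an upright egg it probably meets concentrated DMSO under the air sac. A wait of only a few minutes is reported to increase deaths. Her controls waited longest, which could hide real toxicity, while the reverse order could make a harmless preservative look lethal.

For the repeat, she should incubate the eggs horizontally at 37.5°C and 60% humidity and put a rack that holds them sideways on the bench. She should candle them, mark the air sacs, randomise the viable ones and interleave the treatments. Labels, solutions and molten paraffin must be ready before the first injection. The concentration in µg/µl is the dose in µg/g times egg mass in grams, divided by the volume in µl, so 2 µg/g for a 60 g egg in 20 µl needs 6 µg/µl.

She then takes a single egg, disinfects the blunt end, drills over the air sac and places 20 µl on the inner shell membrane without puncturing it. She seals it, lays it down, and only then writes anything. The eggs go back to random incubator positions, still horizontal, with no upright spell for soaking in. Turning every six hours is suitable.

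The warning comes from bench experience, and neither the size of the effect nor its mechanism is confirmed. She should first pilot DMSO-injected against uninjected eggs, candling over the following days. If vehicle losses by day 18 run well above one in ten, she should examine time upright and membrane damage, then try less volume.

Finally, before calling the preservative harmless, she should measure it in plasma or tissue from a few embryos per dose, since survivors may never have absorbed it.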